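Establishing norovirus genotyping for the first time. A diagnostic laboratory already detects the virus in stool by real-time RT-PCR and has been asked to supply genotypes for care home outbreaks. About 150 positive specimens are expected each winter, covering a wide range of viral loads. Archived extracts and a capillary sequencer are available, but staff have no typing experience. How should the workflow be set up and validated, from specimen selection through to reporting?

Use Sanger dual typing across the polymerase–capsid junction, following the published CDC CaliciNet protocol, because recombination is common. Separate GI and GII one-step RT-PCRs give products of about 570–580 bp.

Select two or three specimens per outbreak, preferably below Cq 30. Sequence both strands and assign types with the RIVM or CDC tool. For failures, dilute RNA tenfold if inhibition is likely, or use semi-nested capsid PCR for weak specimens, keeping products away from setup areas.

Validate with about 30 archived extracts spanning genogroups and loads, negatives and a blinded reference panel. Require concordant types, reproducible repeats and clean blanks, and set the Cq cutoff using dilutions. Join an external quality assessment scheme.

Report both types, for example GII.4 Sydney[P16], noting that matching genotypes alone don't prove transmission.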